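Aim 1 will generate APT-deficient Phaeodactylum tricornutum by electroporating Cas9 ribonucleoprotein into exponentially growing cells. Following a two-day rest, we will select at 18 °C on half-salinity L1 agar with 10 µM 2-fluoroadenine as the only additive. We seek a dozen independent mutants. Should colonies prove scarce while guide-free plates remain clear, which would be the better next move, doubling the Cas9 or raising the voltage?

Review: Both contingencies address the making of mutants and assume that, once made, they will grow. A selection medium that looks sufficient on a pathway diagram can still lose freshly edited cells, and clean negative controls will not reveal this. Here, 2-fluoroadenine agar without adenine recovers fewer knockouts than it could. The applicants might blame delivery, spend more protein and kill more cells with stronger pulses, while leaving that loss untouched.

I would change the plates first, and preferably from the outset. They should contain 5 µg/ml adenine together with 10 µM 2-fluoroadenine. The supplement substantially improves knockout recovery, and selection stays effective. Its mechanism is unknown, and neither its toxicity to wild-type cells nor the knockouts' lack of APT is a reason to omit it. Because direct evidence is limited, the applicants should share one transformation equally between both recipes, retain guide-free controls, and compare genotyped knockouts per cell plated after at least two weeks. Delivery needs attention only if yield remains poor with adenine present.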